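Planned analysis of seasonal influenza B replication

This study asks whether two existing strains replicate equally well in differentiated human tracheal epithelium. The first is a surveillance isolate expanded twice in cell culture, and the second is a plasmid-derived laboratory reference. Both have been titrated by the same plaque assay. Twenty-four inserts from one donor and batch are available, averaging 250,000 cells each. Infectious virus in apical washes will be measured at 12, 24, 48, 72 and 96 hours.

The customary choice would be to compare curves at an MOI of 0.01 alone. However, the expanded isolate may contain more defective interfering particles, which form no plaques but can restrain growth at that dose. Lowering the inoculum reduces how often they initially share a cell with intact virus.

We will therefore assign four inserts per strain to each of MOI 0.001, 0.01 and 0.1, or 250, 2,500 and 25,000 plaque-forming units. The prespecified primary contrast is at 0.001. Should infection there be incomplete, both strains will be rerun at 0.003.

A mixed model of log titers will include strain, dose, time and their interactions, with a random insert effect. Differences before the plateau will be read as follows.

- A gap at all doses will support a strain difference.
- A deficit restricted to higher doses, with flattened curves, will be reported as a probable stock artifact.
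- A gap only at 0.001 may reflect a real difference in spread.

Support for 0.001 as a sufficiently low dose is sparse. Suspected interference will be checked through genome-to-infectivity ratios and by repeating the outer doses with a separately prepared stock.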